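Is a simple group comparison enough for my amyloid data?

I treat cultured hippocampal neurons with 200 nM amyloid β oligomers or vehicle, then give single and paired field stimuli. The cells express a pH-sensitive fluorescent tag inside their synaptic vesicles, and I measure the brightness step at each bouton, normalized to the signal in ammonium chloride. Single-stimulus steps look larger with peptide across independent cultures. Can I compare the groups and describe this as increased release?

Yes, provided the comparison bears it out. Average the normalized steps within each coverslip, account for culture preparation in your statistics, and report the difference with a confidence interval. As usual, keep stimulation and bouton selection identical, and confirm that the ammonium chloride signal is comparable between groups.

Amyloid experiments need extra work when people infer release from the paired-pulse ratio of AMPA receptor responses. That ratio can stay flat despite altered release, possibly because oligomers desensitize the receptors before the first stimulus. The explanation awaits replication, and labs get conflicting results on how desensitization affects the ratio, so those people need imaging and their own drug controls.

Your reporter sits inside the vesicles and brightens when they fuse. You are already observing exocytosis without using postsynaptic receptors as the detector, so cyclothiazide would have no receptor bias to remove. Go ahead with your analysis. Just state the concentration and exposure time, since the direction of amyloid's effect can vary with dose and preparation.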